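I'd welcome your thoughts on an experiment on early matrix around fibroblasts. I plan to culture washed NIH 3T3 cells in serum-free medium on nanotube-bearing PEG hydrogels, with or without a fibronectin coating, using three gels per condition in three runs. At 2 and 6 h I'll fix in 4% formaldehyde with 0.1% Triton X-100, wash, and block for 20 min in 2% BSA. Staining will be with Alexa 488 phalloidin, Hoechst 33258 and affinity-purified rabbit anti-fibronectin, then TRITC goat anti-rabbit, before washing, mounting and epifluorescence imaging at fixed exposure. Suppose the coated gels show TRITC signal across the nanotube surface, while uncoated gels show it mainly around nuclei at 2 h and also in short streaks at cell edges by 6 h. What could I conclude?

Routine immunofluorescence assumes a support like glass, which is easily blocked and optically passive. Nanotubes adsorb proteins strongly, so antibody sticking could mimic a coating. However, the uncoated gels carry the same nanotubes and receive the same block and antibodies. Sticking strong enough to explain the coated surface would light them up too, and it does not. Nor would it readily produce edge streaks that appear only at 6 h.

Nanotubes can also quench nearby dyes. The visible coating shows that antibody-bound TRITC remains detectable, although very faint deposits could be missed.

Because Triton is present during fixation, the antibodies reach the cell interior. Perinuclear signal therefore fits fibronectin in the endoplasmic reticulum and Golgi and should not be counted as matrix. Some could be cellular background, which nonimmune rabbit IgG would reveal.

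The reasonable conclusion is that supplied fibronectin coats the nanotube surface, while cells on uncoated gels make their own and begin arranging it into early fibrils by 6 h. Washed cells and serum-free medium leave little other source. Staining without detergent would confirm that the streaks are extracellular. The images do not establish that initial attachment requires this fibronectin.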